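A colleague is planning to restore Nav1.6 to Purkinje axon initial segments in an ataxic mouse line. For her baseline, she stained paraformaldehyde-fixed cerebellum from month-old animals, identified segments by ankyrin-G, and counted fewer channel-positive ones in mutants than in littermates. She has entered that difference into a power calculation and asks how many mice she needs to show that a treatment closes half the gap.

The calculation should wait, because there may be no gap to close. Paraformaldehyde or a weak antibody can leave channel-containing segments looking empty, sometimes more often in one genotype. Adding mice would only measure that bias more precisely.

She should first repeat the baseline in new animals. After PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. Pilot Nav1.6 antibodies and dilutions until nearly every control segment is labeled, since changing the fixative alone may not be enough. Co-stain for Kv1.2 and locate segments by the basket cell pinceau around them, checking that both genotypes have pinceaux. Ankyrin-G is too abundant in the granule layer to make identification easy. For each mouse, calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments.

If a deficit survives, its new size belongs in the power calculation. If both genotypes approach 100%, the old counts do not support even a partial reduction, and she needs another endpoint. Sodium current is worth recording, because it can fall while the positive fraction stays normal.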